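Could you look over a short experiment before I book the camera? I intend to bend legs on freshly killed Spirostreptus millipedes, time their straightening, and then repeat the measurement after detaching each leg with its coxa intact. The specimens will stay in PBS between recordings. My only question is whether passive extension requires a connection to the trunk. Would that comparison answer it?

Yes, it would. Whole legs become ambiguous when you want to know what straightens them, because retained hemolymph and elastic joints can look alike on film. That question calls for single joints with open ends. You are asking only whether the trunk is required, and detachment tests that under either mechanism.

Book the camera and go ahead. Use fresh legs, match the bend angles, and keep bends few, since repetition seems to slow these legs. Expect them to straighten within a fraction of a second after detachment, and conclude from that that passive extension does not need the trunk.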